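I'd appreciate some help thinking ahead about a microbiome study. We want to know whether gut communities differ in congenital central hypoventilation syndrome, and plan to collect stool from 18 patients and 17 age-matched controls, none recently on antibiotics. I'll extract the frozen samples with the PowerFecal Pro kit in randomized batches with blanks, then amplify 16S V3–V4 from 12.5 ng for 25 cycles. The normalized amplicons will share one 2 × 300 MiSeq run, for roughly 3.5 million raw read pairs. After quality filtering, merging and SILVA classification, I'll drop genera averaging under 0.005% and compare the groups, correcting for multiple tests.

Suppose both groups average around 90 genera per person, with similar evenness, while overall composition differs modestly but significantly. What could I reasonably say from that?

Sequencing 16S amplicons estimates each genus's share of the bacterial sequences in a sample. Richness counts the genera detected, and evenness describes how equally reads are spread among them, but neither depends on which genera they are. A composition test does track identity, so two groups can have the same diversity while differing in which genera are more abundant.

Your run would give about 100,000 raw pairs per person, perhaps 50,000 to 70,000 after processing. The 0.005% cutoff then corresponds to roughly three reads per sample. Could it be hiding a difference in richness? It could remove some very rare genera, but it applies to both groups, and those genera contribute almost nothing to evenness or abundance-based distances. Around 90 genera is plausible for stool, and the depth is ample for this comparison. Randomized extraction and a shared run also make a technical difference between groups unlikely.

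You could therefore reasonably say that, in this cohort, the syndrome is associated with a modest shift in gut bacterial composition, with no detectable difference in genus richness or evenness. The natural reading is that patients carry similarly diverse communities in somewhat different proportions, with considerable overlap between individuals in the two groups.

Report the variance explained alongside the p-value and, if you use PERMANOVA, the usual dispersion check. Give confidence intervals for the diversity comparisons, since 18 versus 17 people cannot exclude small differences. Name individual genera only if they survive correction. It is quite possible that none will, because many small shifts can add up to a significant overall result.

The finding would describe an association with the condition as patients live with it, including their gut motility, diet and care. Recording those features will help you choose which explanation to follow up.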